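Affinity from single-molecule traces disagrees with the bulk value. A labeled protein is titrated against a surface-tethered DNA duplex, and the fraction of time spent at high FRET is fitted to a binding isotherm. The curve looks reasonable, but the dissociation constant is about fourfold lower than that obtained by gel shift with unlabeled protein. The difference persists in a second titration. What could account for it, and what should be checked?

The likeliest cause is the gel shift underestimating affinity, because complexes dissociate during electrophoresis or the probe concentration approaches the Kd. Differences in salt, temperature or competitor DNA can also easily give fourfold. Match conditions and lower the probe tenfold.

Next, the dye may strengthen binding, or the two stocks may differ in active concentration. Running both proteins on one gel is the quickest check. If they differ, measure activity by stoichiometric titration, correct A280 for dye absorbance, and then try moving the label.

Trace selection can also lower the apparent Kd if molecules that never bind during the movie are excluded. Refit with them included and the plateau free.

If the gap remains, solution anisotropy with both proteins in imaging buffer should show which value to trust.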